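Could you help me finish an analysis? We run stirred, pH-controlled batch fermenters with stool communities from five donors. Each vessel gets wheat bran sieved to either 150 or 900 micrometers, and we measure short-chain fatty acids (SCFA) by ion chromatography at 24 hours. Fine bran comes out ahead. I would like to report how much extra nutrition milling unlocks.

Calling the whole gap nutrition would probably overstate it, because inert particles can modestly boost SCFA, especially fine ones, even after a day in 5% glucose. Other groups' results vary, so check your fermenters. Run washed 150 and 900 micrometer beads at several loadings, including zero, with the same donors. Feed these vessels identical glucose, trying both 5% and a level matching bran's SCFA yield, since starved cultures conceal the effect. Fit SCFA ~ bead size + bead mass + (1 | donor), then roughly compare the bead and bran size gaps at similar surface area.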